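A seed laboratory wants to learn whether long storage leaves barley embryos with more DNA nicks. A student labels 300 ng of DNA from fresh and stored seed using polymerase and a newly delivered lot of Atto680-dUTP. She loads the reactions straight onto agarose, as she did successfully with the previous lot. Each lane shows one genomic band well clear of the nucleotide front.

Such bands arise when polymerase starts at nicks and incorporates fluorescent nucleotides. The scanner then records all fluorescence at that position, whatever its source.

**Question 1. Does good separation establish that she measured incorporation?**

No. Some Atto680-dUTP lots contain fluorescent impurities that comigrate with genomic DNA, and success with one lot does not clear the next. Such background inflates both readings and makes stored and fresh seed look more alike.

**Question 2. What should she change?**

She should relabel and clean every stopped reaction on a P30 gel-filtration spin column before loading. She should also run full-dye controls lacking DNA or polymerase, both purified and unpurified. The purified pair should be virtually blank, or another cleanup is needed. Direct loading is justified only if the unpurified pair is negligible beside her weakest band.

**Question 3. How should she compare the seeds?**

She measures DNA after cleanup and computes (band intensity − no-polymerase intensity) / (in-gel calibration slope × micrograms in the band). She reports the stored-to-fresh ratio, because each nick may receive several dyes.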